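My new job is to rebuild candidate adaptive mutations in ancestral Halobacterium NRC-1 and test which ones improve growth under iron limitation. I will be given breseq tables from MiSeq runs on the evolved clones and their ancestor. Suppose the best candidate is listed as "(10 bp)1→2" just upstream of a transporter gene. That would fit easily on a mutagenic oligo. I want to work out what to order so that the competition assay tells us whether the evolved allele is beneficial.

First I must establish what the evolved allele physically is, by amplifying and sequencing across it. In this organism, a breseq call showing only a short duplication can represent a complete insertion sequence of a kilobase or more. Many elements duplicate their target, and that can be all the notation shows. If I engineer ten bases where the clone carries an entire element, my competition will test an allele that never evolved. Slippage does make real short duplications, so I cannot design an insertion construct from the call either.

My order of work will be:

1. I will remove calls shared with the resequenced ancestor, since they did not arise during selection.
2. I will mark this candidate, and every other 1→2 duplication of about 8–11 bp, as a probable insertion.
3. I will choose flanking primers of 19–22 bases and 40–60% GC. They must avoid dimers, substantial secondary structure and single-base runs over 3, with no more than 13 bp of off-target identity by BLAST.
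4. I will amplify the evolved clone's DNA in 50 μl reactions using AmpliTaq Gold 360 Master Mix with GC enhancer, as the package insert directs.
5. I will run 10 μl on 1% agarose and compare the band with the predicted reference product. Ten extra bases will barely move it, while an element will make it about a kilobase or more longer.
6. I will purify the rest and Sanger-sequence it to identify the element and the repeat at its edges.

This should give me the size and identity of an insert near a kilobase. One of several kilobases may be only partly read, so the clone's own DNA is the best source for my construct.

I will order the flanking primers now, hold off on the mutagenic oligo, and build the replacement allele from the evolved locus once its structure is resolved.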